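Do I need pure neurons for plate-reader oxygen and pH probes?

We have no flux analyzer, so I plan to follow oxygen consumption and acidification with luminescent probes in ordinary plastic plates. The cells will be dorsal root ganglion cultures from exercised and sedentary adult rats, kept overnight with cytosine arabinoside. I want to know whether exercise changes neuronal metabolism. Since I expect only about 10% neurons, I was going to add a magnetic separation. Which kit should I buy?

You may not need one. In cultures like yours, wells stripped of most neurons consume little oxygen and produce little acidification, probably because neurons are so much bigger than the other cells. That 10% is a poor guide to their share of the signal.

Check this on your own reader. Shortly after plating, rinse a few wells repeatedly with medium. Most neurons come off, while the other cells hold on to the plastic. Do this for both exercised and sedentary rats, since exercise could affect glia too. Next day, read rinsed and untouched wells together, then stain with NeuN and DAPI to count neurons and total nuclei.

For each probe, divide the rinsed-well rate by that well's non-neuronal count, multiply by the non-neuronal count of an untouched well, and divide by the untouched-well rate. This is roughly the non-neuronal share.

Compare your groups per nucleus, confirming that their neuron percentages are similar. If the share is too small to account for the exercise effect, stay with mixed cultures and skip the kit.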